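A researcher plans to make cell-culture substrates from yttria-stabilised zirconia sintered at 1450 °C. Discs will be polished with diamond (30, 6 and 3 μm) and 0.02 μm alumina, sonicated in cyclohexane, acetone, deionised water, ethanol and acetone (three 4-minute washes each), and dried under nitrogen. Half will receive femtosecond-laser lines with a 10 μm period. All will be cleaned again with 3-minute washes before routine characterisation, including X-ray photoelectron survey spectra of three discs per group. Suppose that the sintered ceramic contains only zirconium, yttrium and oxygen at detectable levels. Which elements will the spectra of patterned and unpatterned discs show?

Let's put the scales side by side. A photoelectron survey samples roughly the top 5 to 10 nm and detects elements at a few tenths of an atomic percent to about one percent. Zirconium and oxygen will be strong, and yttrium, at roughly two atomic percent in a typical dental grade, should be visible. The laser may alter their proportions, but it won't remove any of them.

Now we ask about leftover alumina. The particles are 20 nm across, and sonication is less effective on particles that small, so some could remain. Alumina is 40% aluminium by atoms, so 1% surface coverage gives roughly 0.3 to 0.4 atomic percent, marginal for aluminium's weak lines in a survey. A clear peak needs a few percent coverage, or around a hundred particles per square micrometre. We have a hard, dense, polished ceramic with little tendency to embed abrasive and few pores to shelter it, followed by fifteen washes totalling an hour and then another cleaning. Scattered survivors are more likely than that much coverage, and ablation would remove more from the patterned areas.

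Then we compare cleaning with recontamination. A clean oxide picks up airborne organics within minutes, faster than we can normally dry, mount and load it. A film only about 0.5 to 1 nm thick occupies the most sensitive part of our sampling depth and can contribute roughly 10 to 40 atomic percent carbon. Laser treatment can remove that film, but it returns during washing and handling. This is the normal background for an air-exposed ceramic.

So we expect the same four elements on patterned and unpatterned discs: zirconium, yttrium, oxygen and the usual adventitious carbon. Their proportions may differ, while aluminium will most likely be below survey detection or at most a trace.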